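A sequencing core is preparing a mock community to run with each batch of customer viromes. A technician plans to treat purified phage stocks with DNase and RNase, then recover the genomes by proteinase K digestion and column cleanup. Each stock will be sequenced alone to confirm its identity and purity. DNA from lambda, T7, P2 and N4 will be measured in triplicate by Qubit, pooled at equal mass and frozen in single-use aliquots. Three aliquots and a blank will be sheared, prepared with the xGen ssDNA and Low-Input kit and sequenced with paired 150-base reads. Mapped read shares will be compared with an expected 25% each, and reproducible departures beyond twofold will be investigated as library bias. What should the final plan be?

The 25% expectation is sound for this pool. After shearing, the number of fragments from each genome follows its mass, so equal masses should give about equal read shares even though N4 is roughly twice the length of P2. No genome-length correction is needed.

For a departure to indicate library bias, the input masses must be right. All four phages carry linear double-stranded DNA without extensive base substitution, so the Qubit double-stranded assay should respond comparably to each, with errors well below twofold. Host DNA could inflate a reading, but nuclease treatment removes most of it, and sequencing each stock alone would expose what remains, along with any unexpected phage.

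The molecules must also enter the library and be assigned correctly. The kit denatures its input before adapter attachment, so double-stranded genomes are suitable substrates. The cohesive ends of lambda and P2 and the terminal repeats of T7 and N4 involve too little sequence to shift whole-genome shares appreciably after shearing. These genomes are also distinct enough that ambiguous mapping of paired 150-base reads should be negligible. Three aliquots will show preparation scatter, and the blank will reveal reagent contamination.

What remains is a limit of scope. Four purified genomes of moderate GC content will probably pass comfortably, and that result will describe library preparation and sequencing of ordinary double-stranded DNA. It will not measure particle extraction or recovery of single-stranded viruses, but the proposed comparison does not depend on either, and adding a single-stranded member would introduce a separate quantification uncertainty.

The core should proceed as written, pooling the verified DNAs at equal mass, freezing single-use aliquots and investigating reproducible shares below 12.5% or above 50%.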